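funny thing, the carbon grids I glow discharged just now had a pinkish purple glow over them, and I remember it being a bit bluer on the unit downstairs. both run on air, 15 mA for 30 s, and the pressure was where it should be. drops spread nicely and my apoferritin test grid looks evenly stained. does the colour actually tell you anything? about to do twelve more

Not much, and pinkish purple is normal for air. The glow comes mostly from nitrogen, and the balance of pink and blue shifts with pressure, electrode geometry and your viewing angle, so two units can look different at the same settings.

Spreading drops and even stain are the tests that matter, so go ahead with the twelve. Use them within about 30 to 60 minutes, as the surface gradually turns hydrophobic again, or do two batches of six if staining will take longer.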